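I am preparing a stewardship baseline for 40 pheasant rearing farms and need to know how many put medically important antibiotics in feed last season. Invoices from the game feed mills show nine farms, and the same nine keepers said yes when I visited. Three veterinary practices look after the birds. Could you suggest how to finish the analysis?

Start with those three practices. Any premix they sold directly is missing from your invoices, and keepers may not regard a short outbreak treatment as medicated feed. Your two lists could therefore share the same omissions.

Ask for prescriptions and sales covering all 40 farms, and establish whether each prescription was filled by a mill, by the practice or never. Ask keepers specifically what they mixed in when birds fell ill. Your baseline should include every farm with a purchase or reported use. Until then, present nine as the minimum.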